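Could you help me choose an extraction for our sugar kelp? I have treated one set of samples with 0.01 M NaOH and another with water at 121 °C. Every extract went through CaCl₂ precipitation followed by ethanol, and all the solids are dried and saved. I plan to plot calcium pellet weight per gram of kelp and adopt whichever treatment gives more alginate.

Find out what the pellets contain before ranking them, because their purity may differ enough to reverse your choice. Very weak alkali dissolves little alginate, so that pellet may hold more fucose than mannuronic acid and weigh many times as much as its alginate. The hot-water pellet is probably richer, though it need not be pure. Support for these expectations is limited, so let your own samples decide.

Wash, redry and weigh the calcium and ethanol precipitates. You need both because calcium can leave alginate in solution. Hydrolyse portions alongside a reference alginate, using 72% sulfuric acid at 30 °C and then 4% at 121 °C, for an hour each. Quantify both uronic acids, fucose and glucose by anion-exchange chromatography, and measure ash.

Add the mannuronic and guluronic acid mass fractions after correcting for recovery of the reference. Multiply by 0.907 and by precipitate mass to obtain grams of alginate. Plot that per gram of dry kelp, showing the two precipitates separately, and choose your treatment from that plot.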